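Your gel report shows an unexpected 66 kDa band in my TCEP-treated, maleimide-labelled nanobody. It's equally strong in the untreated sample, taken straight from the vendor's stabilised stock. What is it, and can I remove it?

It is most likely bovine serum albumin (BSA), which runs at 66 kDa and is commonly added as a stabiliser. Its equal strength in the untreated stock shows that your reduction and labelling did not create it. Check the datasheet or ask the vendor, and run BSA in a neighbouring lane if doubt remains.

You can remove it, but first see whether you need to. Albumin has one free cysteine, and TCEP can expose more, so it has probably taken up some label. If that label is fluorescent, scan an unstained gel to see how much. Labelled albumin can add background and invalidates concentration and degree of labelling measurements, although the preparation may still serve for qualitative staining if your negative control is clean.

If the nanobody has a His tag, I would use a small nickel spin column. Bind in EDTA-free phosphate buffer with 300 mM NaCl and 10 mM imidazole, wash with 20 mM, elute with 250 to 300 mM and desalt into PBS. This also removes free label. Without a tag, use size exclusion on Superdex 75 or equivalent in PBS, where albumin elutes well ahead of a 15 kDa nanobody. Check the fractions on a gel before pooling.

Blue dye albumin depletion resin is a fallback, but it binds bovine albumin less well than human and may retain your conjugate, so test a little first. Desalting columns will not separate the two proteins, and centrifugal filters tend to give poor separation and recovery.

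For the next batch, order carrier-free nanobody or remove the albumin before reduction, so that it cannot compete for maleimide. With only tens of micrograms, buying carrier-free is usually better than accepting the purification losses. Use low-binding tubes, and once you have measured the purified conjugate, you can add back 0.1% unlabelled BSA for storage.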